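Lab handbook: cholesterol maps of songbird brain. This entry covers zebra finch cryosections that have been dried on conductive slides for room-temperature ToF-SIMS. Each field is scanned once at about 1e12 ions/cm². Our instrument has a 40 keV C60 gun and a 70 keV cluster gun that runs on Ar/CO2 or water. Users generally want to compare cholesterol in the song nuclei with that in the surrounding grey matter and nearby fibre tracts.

1. Decide which ion you will map before booking a gun. Cholesterol appears at m/z 369.35 in positive mode and m/z 385.35 in negative mode. C60 strongly favours the positive ion, so a beam ranking for one polarity does not carry over to the other.

2. For m/z 369.35, begin with water clusters, because they show cholesterol in both grey and white matter. This choice matters most. Do not select Ar/CO2 just for its low fragmentation. Counts also depend on ejection and ionisation, and Ar/CO2 brings little energy per unit mass without water's help in forming ions. Expect it to give less signal than 40 keV C60 and possibly almost none in grey matter. C60 can be excellent, but it nearly misses grey matter in some laboratories, for reasons that remain unsettled.

3. For m/z 385.35 or accompanying intact lipids, use water. The other two beams give weak negative-mode cholesterol signals in grey matter.

4. Set the cluster size from n = beam energy/(target energy per mass × mean constituent mass). For water, use 18 u with 0.20 eV/u in positive mode or 0.35 eV/u in negative mode. At 70 keV, that means about 20,000 or 11,000 molecules. Avoid going below roughly 0.2 eV/u, where yields fall.

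5. Compare the beams on fresh areas of spare finch tissue at the same dose, because the ranking has had little replication and may shift with the sample. Average about five grey-matter areas and five tract areas, using yield = counts/(dose × area).

6. Check that cholesterol appears across the whole section. If C60 or Ar/CO2 leaves dark grey matter, repeat with water, since poor sensitivity or suppression is the likely cause.

7. Compare the tract-to-grey ratio with independently measured concentrations before interpreting contrast. Favour water for abundance comparisons, as it seems less affected by the surrounding matrix.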